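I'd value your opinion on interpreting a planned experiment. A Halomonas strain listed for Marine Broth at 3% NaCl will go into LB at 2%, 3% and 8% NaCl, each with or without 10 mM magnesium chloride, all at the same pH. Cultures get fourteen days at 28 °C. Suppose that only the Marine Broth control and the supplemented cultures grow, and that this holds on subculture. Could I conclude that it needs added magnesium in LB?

Blaming a nutrient after changing the whole medium is often premature, because other requirements can shift with the recipe. Halomonas frequently needs more NaCl in LB, which can pass for a mineral deficiency. That mistake depends on inferring the deficiency from failure alone.

You would have direct evidence: varying NaCl fails, while adding one component restores growth. The extra chloride and salinity from your supplement are tiny beside the range you cover with NaCl, which leaves magnesium as the explanation.

So yes, draw the ordinary conclusion. Report that the strain needs added magnesium in LB under these conditions, give the NaCl levels alongside, and use the 10 mM supplement for your LB cultures.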